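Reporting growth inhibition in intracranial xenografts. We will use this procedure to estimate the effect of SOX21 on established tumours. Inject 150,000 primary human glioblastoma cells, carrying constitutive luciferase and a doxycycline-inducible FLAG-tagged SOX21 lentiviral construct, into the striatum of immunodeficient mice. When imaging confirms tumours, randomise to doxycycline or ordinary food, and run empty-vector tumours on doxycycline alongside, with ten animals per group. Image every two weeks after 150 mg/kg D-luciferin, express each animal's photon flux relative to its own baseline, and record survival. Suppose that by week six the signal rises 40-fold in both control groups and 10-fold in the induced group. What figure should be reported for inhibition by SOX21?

Let's put the rates side by side. Forty-fold is 5.3 doublings and tenfold is 3.3, so over 42 days we have doubling times of about 8 and 13 days.

Could the controls be hitting a ceiling? Forty times the inoculum is six million cells, very roughly 10 cubic millimetres, which a mouse brain can accommodate. Baseline burden may be higher, and large tumours lose some light through poor perfusion, but that would tend to understate inhibition. The intermediate scans will show any flattening.

Could protein burden explain it? Empty vector doesn't test that, but we would need to lose over a third of the net growth rate. A transcription factor making up well under one percent of cell protein is unlikely to cost that much through synthesis alone. A DNA-binding mutant would refine the mechanism without changing the measured effect. Doxycycline itself is covered by the matching controls.

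We should report 75% inhibition of bioluminescent tumour burden at week six after induced SOX21 expression, from 1 − 10/40, with its confidence interval and survival alongside. The corresponding reduction in average exponential growth rate is about 38%, so we label the 75% as an endpoint figure. These tumours slowed but still grew tenfold.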